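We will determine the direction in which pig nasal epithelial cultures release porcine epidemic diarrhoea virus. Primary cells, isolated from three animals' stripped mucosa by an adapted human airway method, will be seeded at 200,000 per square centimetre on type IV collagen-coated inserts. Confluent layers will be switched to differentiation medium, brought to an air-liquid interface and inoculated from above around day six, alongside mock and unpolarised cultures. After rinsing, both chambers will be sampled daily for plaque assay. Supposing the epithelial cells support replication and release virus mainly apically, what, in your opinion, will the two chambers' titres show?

The two titres will reflect the direction of release as long as the cell layer keeps the chambers apart, so I would first consider what might open a path between them. Stripped mucosa can bring fibroblasts along, and patches of them wouldn't form tight junctions. However, airway isolation methods enrich for epithelium, and 200,000 cells per square centimetre on collagen IV should reach confluence quickly, leaving little room for overgrowth. To change your answer, fibroblasts would have to create substantial holes or produce a lot of virus basally themselves. Neither is likely for a minor contaminant with an epithelium-tropic virus.

Day six is also early for full mucociliary differentiation, and infection might later damage the barrier. But tight junctions and apical-basal polarity develop well before mature cilia. A virion of roughly 100 nm needs a real gap to cross, and even if 1% of the apical virus leaked through, you would retain a roughly hundredfold difference. Damage extensive enough to equalise the chambers would usually show itself as medium flooding the apical surface.

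The coated membrane could introduce the opposite bias by holding back some basally released virus, particularly with small pores. That could exaggerate the ratio and means a negative basal sample wouldn't prove zero basal release, but it wouldn't change the direction under your assumption.

I expect apical titres to rise above the residual inoculum over the first one to three days and to stand well above basal titres, plausibly by orders of magnitude. The basal chamber should contain little or no detectable virus, with perhaps a late rise if the layer deteriorates. Mock cultures should give no plaques, and unpolarised cultures on inserts should show less asymmetry. Collect the apical samples in a fixed wash volume and compare total plaque-forming units per chamber, since the two volumes differ.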